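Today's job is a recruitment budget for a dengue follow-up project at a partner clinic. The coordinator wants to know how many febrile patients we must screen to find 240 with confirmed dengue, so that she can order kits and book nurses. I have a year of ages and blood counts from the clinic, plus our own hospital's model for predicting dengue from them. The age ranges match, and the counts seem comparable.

The number to screen is 240/π, so the whole budget rests on the clinic's prevalence, π. If I assume 0.40 and it is really 0.30, I will fund 600 screens when we need about 800.

I could get a figure today by running expectation-maximisation on the model's scores. But that assumes dengue and other fevers each produce the same predictor distributions at both sites. Patients merely arriving later in their illness, with lower platelets, could register as extra dengue, and a bootstrap interval would not warn me. Inverting our confusion matrix shares the weakness, and the mean prediction is drawn towards our own prevalence.

I will therefore ask for recent laboratory diagnoses, provided testing was representative of the patients we will screen. Otherwise we should test consecutive eligible patients, ignoring scores. Using n = 3.84π(1 − π)/d², a guess of 0.30 and a 95% margin of 0.05 require about 325.

Meanwhile, the coordinator gets a provisional range. The final order will use the lower confidence limit for π, revisited when the season turns.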